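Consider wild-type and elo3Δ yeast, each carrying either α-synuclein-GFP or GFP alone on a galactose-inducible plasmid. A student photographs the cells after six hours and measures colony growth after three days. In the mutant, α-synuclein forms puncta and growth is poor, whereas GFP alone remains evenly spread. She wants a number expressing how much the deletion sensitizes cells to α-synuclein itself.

For each construct, define R as mutant growth divided by wild-type growth. This removes the construct's baseline cost.

As a working model, let three factors multiply. The deletion contributes D, mishandling an abundant membrane-targeted protein contributes M, and anything peculiar to α-synuclein contributes S. Thus R(synuclein) = D × M × S.

Soluble GFP barely loads membrane trafficking, so R(soluble) = D. Dividing by it leaves M × S. We cannot assume that M equals one, because disrupted sphingolipid synthesis makes even harmless anchored GFP punctate and sometimes toxic.

We therefore need a construct with R = D × M. GFP ending in the last nine residues of Ras2 supplies it, provided that vector, promoter and abundance match and it sits harmlessly at the wild-type plasma membrane. Then:

S = R(synuclein) / R(anchored GFP).

A value near one indicates a general defect, while a value reproducibly below one suggests specific toxicity. Compare puncta separately, since mislocalization can be shared even when toxicity differs.

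Treat S as approximate, because a lipid anchor differs from α-synuclein's helix. Check it by repeating with a Ste18 anchor.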